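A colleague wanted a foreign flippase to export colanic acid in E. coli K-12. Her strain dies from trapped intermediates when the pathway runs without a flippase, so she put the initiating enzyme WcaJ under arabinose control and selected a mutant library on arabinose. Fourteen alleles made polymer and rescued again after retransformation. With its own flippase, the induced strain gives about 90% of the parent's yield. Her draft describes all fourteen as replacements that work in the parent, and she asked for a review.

Most people would reason as she did, that a variant coping with 90% of normal output can manage the remainder. But that figure belongs to the efficient native flippase. It does not measure the additional burden a weak variant would face in the parent. Her hits may barely clear the survival threshold, and a later bottleneck could conceal a larger difference in precursor supply. Neither explanation is established, but she should be prepared to lose most of the alleles.

I recommend a strain with native wcaJ control and an inducible copy of the native flippase elsewhere. She should keep that copy induced, to avoid selecting suppressors, while placing each of the fourteen at the native flippase locus behind its usual promoter and ribosome-binding site. She should then plate dilutions with and without inducer, alongside native and unmutated foreign controls, and compare counts and colony sizes. Passing strains must still grow and make polymer after the spare copy is deleted. For now, her draft can claim rescue only in the selection strain.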